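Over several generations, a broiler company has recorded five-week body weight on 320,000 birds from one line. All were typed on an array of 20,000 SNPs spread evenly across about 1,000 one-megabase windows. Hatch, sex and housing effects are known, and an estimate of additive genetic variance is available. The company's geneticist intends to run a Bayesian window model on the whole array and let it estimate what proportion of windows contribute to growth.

The calculation follows from writing a bird's weight as fixed effects, plus the sum of its genotypes multiplied by their effects, plus a residual. Effects are nonzero only in active windows, and each window is active with probability P.

First consider whether the records can distinguish active windows from empty ones. With hundreds of thousands of SNPs and only a few thousand animals, nearly all windows may appear active, probably because spare markers absorb residual noise. P is then better learned from a thinned panel and held fixed in the dense analysis. This company has sixteen birds for every SNP, so that imbalance is absent and the planned direct fit is appropriate.

1. Assign each of the W = 1,000 windows an inclusion indicator, and give P a uniform prior.
2. Within an active window of m SNPs, include each with probability min(1, k/m). Taking k = 10 gives one half for a typical window here.
3. Derive the variance prior. At a starting value P₀, about P₀ × W × k SNPs have effects. Each contributes roughly H × σ², where H is mean heterozygosity and σ² is the effect variance. Equating their sum to the additive variance Va gives a prior mean for σ² of Va/(H × P₀ × W × k).
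4. Share that variance across windows. Otherwise, an included window with negligible variance would look just like an excluded one.
5. Derive the update. With w windows included, the indicators contribute P^w × (1 − P)^(W − w), so each iteration draws P from Beta(1 + w, 1 + W − w).
6. Run chains from dispersed values, such as 0.04 and 0.4, discard burn-in and confirm that they mix and agree.

The geneticist can then report the posterior mean and credible interval from this single analysis of all 20,000 SNPs.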